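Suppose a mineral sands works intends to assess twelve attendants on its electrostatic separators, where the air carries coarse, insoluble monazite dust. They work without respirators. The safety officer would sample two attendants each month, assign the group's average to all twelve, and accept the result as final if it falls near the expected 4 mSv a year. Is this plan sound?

The plan is incomplete, because bioassay in such workers can imply several times the intake assigned from group air samples. Use the arithmetic mean and sample the most exposed attendants repeatedly. If urinary thorium should be detectable, collect two or three 24-hour urines from about five of them and from unexposed controls. Divide net excretion by the ICRP prediction for 1 Bq/day over their exposure period. Vary particle size and breathing mode, which change the gap. This cannot settle which intake is right, but if bioassay is consistently higher, tighten dust controls and investigate the sampling.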